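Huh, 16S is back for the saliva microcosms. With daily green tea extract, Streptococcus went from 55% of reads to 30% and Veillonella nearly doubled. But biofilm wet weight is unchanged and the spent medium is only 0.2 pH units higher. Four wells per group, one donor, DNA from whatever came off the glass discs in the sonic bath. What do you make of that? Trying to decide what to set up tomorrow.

It may be a real shift toward less acidic biofilm with similar bulk, but check recovery first. Veillonella consumes lactate, which fits the pH rise. But reads are proportions, so fewer streptococci alone could explain much of its increase. Wet weight is mostly water and matrix, and four wells from one donor describe only that person.

Tomorrow I'd repeat extract versus vehicle, with these additions:

- Extract DNA from sonicated discs too, and check both groups' suspensions microscopically for clumps. Caffeine, which your extract may contain, can make sucrose-grown Streptococcus mutans biofilms resist sonication. That may not hold at your dose or in a mixed community, but streptococci left behind would look like a decline. If treated discs retain more, bead-beat directly from the discs in both groups.
- Use three donors separately, if available.
- Run total 16S and genus-specific qPCR, starting with leftover DNA, to see which population changed in the recovered material. Check dilutions for polyphenol inhibition.
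- Measure pH and lactate 0, 1 and 4 hours after a sucrose pulse in weakly buffered medium, including cell-free extract blanks.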